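An E. coli strain engineered to attach a sugar to an antibiotic scaffold can leave no bare scaffold behind. You'd think it had sugar to spare. Yet deleting other pathways that consume the sugar's precursor can raise production about tenfold. Why no scaffold piles up is unknown, but notice how removing an everyday consumer exposes hidden capacity.

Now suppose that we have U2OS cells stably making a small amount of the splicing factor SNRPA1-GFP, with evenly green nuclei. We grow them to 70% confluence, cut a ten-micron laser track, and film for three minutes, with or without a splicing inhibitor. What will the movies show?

Again, we're asking for material that routine business also uses, and routine business can leave very little over without any outward sign of shortage. Read SNRPA1 for the precursor, splicing for the native pathways, and the stripe for the antibiotic. That's only a shared pattern, but the untreated trace is indeed nearly flat, and you might dismiss a protein that can be recruited.

The inhibited cells do give a stripe, probably because recruitment depends on the free pool and the drug enlarges it. We can't delete splicing, so we pause it. Use 100 nM spliceostatin A and, separately, 50 μM DRB to block transcription, each against vehicle. Keep pretreatment to about an hour, because a whole day can deplete repair proteins.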